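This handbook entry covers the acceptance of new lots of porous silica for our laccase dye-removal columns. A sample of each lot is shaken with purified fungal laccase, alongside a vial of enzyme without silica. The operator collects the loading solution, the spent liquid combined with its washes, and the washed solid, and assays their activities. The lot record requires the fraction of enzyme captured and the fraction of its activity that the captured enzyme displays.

1. Determine bound mass as protein loaded minus protein in the spent liquid and washes. Silica may inactivate dissolved laccase during shaking, even if the silica-free vial is stable, so lost activity can overstate capture.
2. Use buffer shaken with silica as the blank and check for precipitate, because shed material and precipitation distort the balance.
3. Record yield as bound mass/protein loaded, and effectiveness as solid activity/(bound mass × initial U/mg). Using lost activity instead could pass a lot that binds poorly, while understating how well its bound laccase works.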